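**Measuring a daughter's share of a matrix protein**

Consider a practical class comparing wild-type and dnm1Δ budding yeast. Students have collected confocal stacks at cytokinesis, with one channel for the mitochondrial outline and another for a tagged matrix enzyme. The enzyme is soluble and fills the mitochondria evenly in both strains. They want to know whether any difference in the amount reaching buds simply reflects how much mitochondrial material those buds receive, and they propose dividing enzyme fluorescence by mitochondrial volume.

The enzyme's even distribution is the deciding detail. Volume correction breaks down for matrix aggregates, which gather in the nets of dnm1Δ cells and can make retention look deceptively good. Testing fission then requires tubular dnm1Δ fzo1Δ cells. A uniformly dissolved enzyme, however, travels in proportion to volume whatever the network's shape, so the students' proposal is sound. Subtract background, divide summed fluorescence by mitochondrial volume in each bud and mother, and compare the bud-to-mother ratios between strains. Ratios near one mean that volume accounts for the bud's share.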